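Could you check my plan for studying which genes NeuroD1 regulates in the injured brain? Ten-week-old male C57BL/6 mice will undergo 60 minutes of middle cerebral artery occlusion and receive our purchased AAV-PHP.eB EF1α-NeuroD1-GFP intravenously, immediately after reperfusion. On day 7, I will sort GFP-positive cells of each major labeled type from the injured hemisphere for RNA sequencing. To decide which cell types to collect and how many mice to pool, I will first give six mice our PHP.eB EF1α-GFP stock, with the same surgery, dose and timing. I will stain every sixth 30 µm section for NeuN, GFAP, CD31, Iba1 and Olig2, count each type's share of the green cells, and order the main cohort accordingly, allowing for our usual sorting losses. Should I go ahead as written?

Your pilot has to predict how many green cells of each type the NeuroD1 vector will yield. It matches the capsid, promoter, injury, dose and timing, so initial delivery should be similar. Sampling is also reasonable: every sixth section gives 6 × 30 = 180 µm spacing through an injury that spans millimetres.

What differs is the cargo and the preparation. Being green on day 7 depends on expression, survival and division as well as entry. NeuroD1 is a fate-regulating transcription factor, so it could change survival, proliferation or the very markers you plan to count. A week may be too short for convincing conversion into neurons, but it is ample for altered gene expression. GFP may also be dimmer when fused to or coexpressed with NeuroD1, and separately made stocks can differ in potency at the same nominal titre.

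Could that change your order? Assume, for illustration, that you need 5,000 cells per library and recover 20,000 green cells per mouse. A type making up 25% gives 20,000 × 0.25 = 5,000 cells, so one mouse suffices. If the real vector labels half as many cells and that type's share falls to 10%, you get 10,000 × 0.10 = 1,000, and need five mice per library. With tenfold higher yields, one mouse would suffice either way. The sum therefore cannot settle your pooling, and neither can percentages alone. You need absolute numbers from the relevant vector, and your usual allowance for sorting losses does not cover cells that never turn green.

Using the GFP stock saves purchased virus, but six doses are a modest cost compared with a stroke cohort sized for the wrong populations.

I would therefore change the plan and run the six-mouse pilot with the NeuroD1-GFP lot intended for the main study. Use three for your staining panel and take three through the actual dissociation and sort, then order from the recovered cells per type, allowing for the lower yields. I expect some difference from GFP alone, most plausibly fewer detectable cells. I cannot say whether the leading cell types will change, but I am confident that this pilot is the sounder basis for your order.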